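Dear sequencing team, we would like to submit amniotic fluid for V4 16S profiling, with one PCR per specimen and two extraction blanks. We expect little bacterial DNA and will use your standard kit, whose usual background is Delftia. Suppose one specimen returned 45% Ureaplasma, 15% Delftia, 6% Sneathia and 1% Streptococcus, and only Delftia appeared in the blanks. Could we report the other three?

Dear colleague, all three calls would rest on a comparison between separate draws from the same reagents. Such draws agree on plentiful ingredients, but those present at roughly a copy per reaction or fewer turn up haphazardly. Delftia is probably of the plentiful kind. Streptococcus could be of the scarce kind, reaching your specimen while bypassing both blanks, and you would then describe a more mixed community than the evidence supports.

Because an empty row in the blanks cannot authenticate a taxon, we would measure each against the leading contaminant inside that specimen. First we would split the blanks before PCR, to verify that Delftia dominates consistently. If it does, its 15% sets the upper line, and a fifth of that, 3%, sets the lower. Ureaplasma clears the upper line and is accepted. Sneathia lies between them and is absent from the blanks, so it is reported as likely. Streptococcus is omitted, since it may be real but cannot be told from background.

Should the split blanks share no dominant contaminant, we would amplify your extract in replicate and report only taxa that recur and that the controls cannot account for.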